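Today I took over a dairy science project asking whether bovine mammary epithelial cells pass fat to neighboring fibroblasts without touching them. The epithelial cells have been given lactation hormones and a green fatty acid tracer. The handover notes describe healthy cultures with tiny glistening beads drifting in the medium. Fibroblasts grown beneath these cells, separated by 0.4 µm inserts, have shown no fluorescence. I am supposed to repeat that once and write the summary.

Those glistening beads could be secreted fat globules, which are often a micrometer or more across. They would tend to float and would fit poorly through 0.4 µm pores, so the fibroblasts may never have encountered them.

My repeat will pair the inserts with unfiltered conditioned medium at equal donor-to-recipient ratios. I will harvest dye-free medium after about 24 hours on washed, labeled donors and pellet cells at 300 × g for five minutes. Keeping the creamy top layer is crucial. Once microscopy shows no donors, about 500 µL goes straight into each fibroblast well of a 24-well plate. Confocal imaging follows at 6 and 24 hours.

For comparison, I will apply the last wash and a 0.4 µm filtrate of the same harvest. Filtering albumin-bound tracer will reveal any binding to the membrane.

If only the unfiltered harvest labels fibroblasts, I can report transfer without contact, possibly on large carriers. The beads remain a guess until isolated and imaged. If nothing labels them, mixed cultures come next.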